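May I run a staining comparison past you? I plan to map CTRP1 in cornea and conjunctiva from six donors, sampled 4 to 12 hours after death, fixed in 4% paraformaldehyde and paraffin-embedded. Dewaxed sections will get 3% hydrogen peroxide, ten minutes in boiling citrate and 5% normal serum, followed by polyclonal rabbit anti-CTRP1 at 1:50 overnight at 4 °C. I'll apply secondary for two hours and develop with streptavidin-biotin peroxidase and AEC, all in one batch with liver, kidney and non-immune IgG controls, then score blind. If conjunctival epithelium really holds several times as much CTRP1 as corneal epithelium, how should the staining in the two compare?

Suppose the finished slides ranked the tissues wrongly despite satisfactory controls. One explanation would be antibody sticking to epithelium. However, general IgG adhesion should also appear with non-immune IgG at matched concentration, as should endogenous biotin or residual peroxidase. Clean controls on the ocular sections largely exclude these. They cannot exclude cross-reactivity peculiar to this antibody, but that would have to rival the specific signal and favour cornea to erase a severalfold difference. Nothing given suggests this. Staining confined to goblet cell mucin would deserve separate confirmation.

Another unseen step is the interval before fixation, which liver and kidney controls cannot validate for the eye. Superficial epithelial cells can loosen within 4 to 12 hours. Both tissues share each donor's delay, though, and conjunctiva would have to lose most of its antigen selectively to change the ranking. Scoring intact epithelium within each donor makes that an unlikely source of error.

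The last candidate is development. Antibody at 1:50 with amplified detection could drive both epithelia to maximal colour while the controls still looked correct. Some compression is likely, but a complete tie requires even the poorer tissue to reach the plateau. That would be visible as uniformly heavy staining, and a short dilution series on spare sections would guard against it.

Conjunctival epithelium should therefore show stronger red AEC staining than corneal epithelium in most or all donors, with cornea weaker but possibly still positive. The scores should support that ranking, although they will not measure the fold difference in CTRP1.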